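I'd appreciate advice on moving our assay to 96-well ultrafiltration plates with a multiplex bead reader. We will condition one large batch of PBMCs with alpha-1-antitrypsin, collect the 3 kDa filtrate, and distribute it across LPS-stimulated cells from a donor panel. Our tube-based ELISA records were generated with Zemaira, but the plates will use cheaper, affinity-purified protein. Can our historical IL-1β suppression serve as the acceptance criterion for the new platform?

That criterion could make you reject a perfectly good platform. Whatever the instrument, suppression follows how much of the antitrypsin carries an uncapped Cys232 thiol. Zemaira's manufacture includes reduction, whereas affinity-purified material can be as thiol-poor as Prolastin and give no detectable suppression. Supplier data from ATP-triggered release would mislead you, since the oxidized form works there.

Begin by asking whether the new protein meets a reductant during purification. Then exchange both preparations into assay buffer and run a fluorimetric thiol plate. Calculate thiols per molecule as (sample thiol molarity minus blank) divided by protein molarity.

Next, validate tubes against plates using one thiol-rich lot and the same donors. Condition without serum at 4 mg/ml for half an hour, and stimulate recipients with 1 µg/ml LPS for six hours. Reserve wells for untreated-cell, oxidized-protein and cell-free filtrates. Judge performance on IL-1β, since TNF, IL-6 and IL-8 are not expected to move.

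Finally, test the cheaper protein alongside. Supporting data are sparse and no thiol threshold is established, so it needs its own pilot before inheriting any target.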